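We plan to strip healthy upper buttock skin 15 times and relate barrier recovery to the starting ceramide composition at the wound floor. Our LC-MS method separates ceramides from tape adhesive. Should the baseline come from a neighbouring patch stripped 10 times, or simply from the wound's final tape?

Adhesive interference is the common worry, but your separation handles it. More interesting is that your baseline comes from the bottom of an injury. That misleads when the removed layers held nearly all of the target, leaving background to stand in for the starting state.

It can happen in 16S work at this site, where bacterial DNA may vanish by about 15 strips. Those studies need a 10-strip reference, with separate baseline patches opposite the wounds and one wound per visit. Labs disagree on the limit, so check it by qPCR if you ever study bacteria.

Ceramides, however, surround the cells throughout the stratum corneum, so there is no ceramide-free layer for your tapes to reach. Use the wound's final tape and extract it as usual. It samples the depth you care about.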